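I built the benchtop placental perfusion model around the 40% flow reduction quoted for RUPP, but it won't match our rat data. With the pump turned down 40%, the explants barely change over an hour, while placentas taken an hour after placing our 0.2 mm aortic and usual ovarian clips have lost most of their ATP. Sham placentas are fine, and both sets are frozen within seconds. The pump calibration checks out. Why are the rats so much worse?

Your rats are probably losing far more than 40% of their flow. A 0.2 mm clip nearly closes the aorta, initially cutting flow by roughly 85% or more. The milder deficit around GD19 probably reflects five days of compensation. At one hour, the placentas may be severely ischemic.

- Placental and aortic flow can differ, so measure uterine flow by Doppler before clipping and through that hour. For an acute aortic reduction near 40%, start around 0.43 mm and adjust against a distal flow probe, since that gap is approximate.
- The explants may also have oxygen to spare, especially in heavily oxygenated medium. Measure outlet oxygen, confirm 37°C, and try 5 to 8% oxygen.

Meanwhile, run pump reductions of 40, 70, 90 and 100%, measuring ATP at one hour. I'd expect the closest match near 90%. If your aim is established RUPP, compare against GD19 placentas instead.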